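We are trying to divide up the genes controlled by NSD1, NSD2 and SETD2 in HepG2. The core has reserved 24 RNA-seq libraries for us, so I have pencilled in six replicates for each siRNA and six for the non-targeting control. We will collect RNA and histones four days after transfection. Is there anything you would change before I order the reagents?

The NSD1 arm will probably buy you six libraries of noise and off-target effects. HepG2 carries almost no NSD1 message, around a hundredth of the TBP level or less, and replication only makes off-target changes look more convincing. Settle the baseline before dividing the budget.

1. In two independent control HepG2 datasets, divide each target's value by the protein-coding total and multiply by 1,000,000. Compare with TBP, and distrust values below about 1.
2. Test your own cells by RT-qPCR and western blot alongside a line that expresses the targets. Read raw Ct values against a reaction lacking reverse transcriptase.
3. If NSD1 is undetectable and the others pass, run six replicates each of control, NSD2, SETD2 and the double knockdown, with equal total siRNA.
4. Before sequencing, verify depletion and blot H3K36me2 and H3K36me3 against total H3.

NSD1 phenotypes have been published in HepG2, but the discrepancy is unresolved, so let your stock decide. Keep that arm if you see a correctly sized band that disappears on knockdown.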